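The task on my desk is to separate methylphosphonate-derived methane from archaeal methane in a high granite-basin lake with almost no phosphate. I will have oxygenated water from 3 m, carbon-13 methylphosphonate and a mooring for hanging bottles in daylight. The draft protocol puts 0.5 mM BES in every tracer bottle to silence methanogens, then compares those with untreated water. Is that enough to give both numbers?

It is not, because I would be treating BES as a clean off switch. In oxygenated mountain water, this dose lifts net methane production in roughly one run out of three, and the explanation is still unsettled. With tracer and BES always together, I could not tell which had raised total methane.

So I will cross them, giving untreated, tracer-only, BES-only and combined bottles, three of each. I will sample twice daily for 96 hours, since an initial fall can turn into a rise, and return on several dates. Labelled methane in the tracer-only bottles will measure conversion of the added methylphosphonate.

The archaeal question needs its own evidence. I will filter water on the first and last days for mcrA and methanogen 16S rRNA genes and transcripts. Without those, a flat response might just be two effects cancelling.

If BES adds methane, I will derive no archaeal number from it. Otherwise, I will credit archaea when production falls and markers are expressed, and attribute production elsewhere when the markers never appear.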